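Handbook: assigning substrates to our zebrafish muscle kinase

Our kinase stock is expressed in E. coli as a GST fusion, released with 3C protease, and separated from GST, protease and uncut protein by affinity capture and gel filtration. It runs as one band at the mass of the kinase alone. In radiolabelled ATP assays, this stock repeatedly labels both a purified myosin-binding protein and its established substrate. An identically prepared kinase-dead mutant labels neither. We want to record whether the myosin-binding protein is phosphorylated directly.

The enzyme in these reactions no longer carries GST. That matters because an intact GST-fusion preparation can phosphorylate proteins that the free kinase does not, even when positive and kinase-dead controls behave properly. A result obtained only with a fusion would call for cleaving or swapping the tag and comparing both substrates. Here the untagged kinase already labels the candidate, so no tag comparison is needed. Follow the ordinary procedure.

1. Run the candidate and the established substrate in the same experiment. The established substrate confirms that the aliquot is active and provides a reference for efficiency.
2. Include lanes without enzyme and without substrate. These reveal any kinase activity in the substrate stock and any autophosphorylation band that could be confused with the candidate.
3. Include the kinase-dead protein at the same concentration as the wild type. A blank lane shows that labelling needs the kinase's own active site.
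4. Align the autoradiograph with the stained gel. The radioactive band should coincide with the myosin-binding protein, and loading should be even.
5. Titrate the enzyme, keeping substrate molarity, reaction time and exposure matched. Signals can be compared fairly only in the linear range.
6. Subtract background and divide the candidate signal by the established substrate signal. This tells readers whether the reaction is efficient or marginal.
7. Where practical, test the candidate in its native complex and titrate any other kinase known to modify the site. An isolated protein may expose sites that are normally covered, and a second kinase puts the rate in context.

With the reproducible labelling and controls described above, record that the kinase directly phosphorylates the myosin-binding protein in vitro, and add the relative efficiency from step 6. Describe the purification in the methods. Whether the reaction occurs in fish muscle requires experiments in cells or animals.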